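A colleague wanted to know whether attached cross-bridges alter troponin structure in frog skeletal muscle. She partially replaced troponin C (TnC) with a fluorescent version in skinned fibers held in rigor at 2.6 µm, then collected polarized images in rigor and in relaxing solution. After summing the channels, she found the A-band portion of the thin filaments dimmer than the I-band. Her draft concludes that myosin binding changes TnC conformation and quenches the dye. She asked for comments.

A brighter I-band is what this preparation could produce without any conformational change. Subunits introduced during rigor tend to settle preferentially outside filament overlap, probably because the crowded lattice hinders their entry. Myosin's regulatory light chain favors the exposed center of the thick filament in the same way. The dim region may simply contain fewer probes.

The analysis should be redone as follows. Locate the overlap boundary during exchange, measured from the M-line, by subtracting thin-filament length from half the sarcomere length. Measure the point spread function (PSF). Fit total intensity with separate densities, ρ, inside and outside overlap, starting with 10% nonspecific binding, and compare against an equally blurred uniform model.

Next, calculate the orientation order parameter P2 from the four polarization combinations. Fit regional values with observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ is convolution. Any structural claim should rest on those values.

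Findings vary among laboratories, and frog may differ from rabbit, so she should check her relaxed images. A persistently bright I-band with flat P2 would support uneven incorporation.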